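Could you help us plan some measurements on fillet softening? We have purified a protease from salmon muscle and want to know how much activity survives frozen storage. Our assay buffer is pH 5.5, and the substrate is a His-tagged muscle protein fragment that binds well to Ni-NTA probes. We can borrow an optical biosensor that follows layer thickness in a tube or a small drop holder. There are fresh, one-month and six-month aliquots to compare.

At pH 5.5, a His-tagged layer on Ni-NTA steadily sheds intact protein in a 250 µL tube, yet holds essentially steady in a 4 µL drop. Measuring in tubes would therefore add a false rate to every aliquot and make storage damage look milder than it is.

Begin with half a minute of tube baseline, and load the probe to saturation from a drop. Clear unbound material with a one-minute tube wash, without waiting for a plateau. Follow this with half a minute in a clean buffer drop. You should see a brief shift and then a horizontal trace. Only then replace the drop with enzyme diluted in that same buffer.

Activity is the signal lost per second between about 2 and 10 seconds, minus whatever a drop blank loses. Use equal loading and a dilution at which rate tracks enzyme concentration. Keep drops under five minutes because they evaporate.

Few substrates have been tried this way, so test yours without enzyme first. If that drop trace keeps falling, change the capture chemistry.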